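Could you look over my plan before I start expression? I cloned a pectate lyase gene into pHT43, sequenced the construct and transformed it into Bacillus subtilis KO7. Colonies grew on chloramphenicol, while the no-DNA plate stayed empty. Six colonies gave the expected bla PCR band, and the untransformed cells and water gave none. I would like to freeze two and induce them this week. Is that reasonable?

A PCR band shows that its template is somewhere in the sample, so it is evidence of transformation only if the host lacks that sequence. That condition fails in WB800 and WB800N. Their chromosomes hold a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA and cat, which neo interrupts in WB800N. They are expected to give backbone bands before transformation, and shuttle vectors can recombine with the shared DNA to produce resistant cells with no free plasmid. Their users need to change hosts or demonstrate the plasmid directly.

Your host is KO7, whose seven protease deletions are markerless. It has no such vector remnant to supply a bla template or a recombination site for the backbone. Your negative controls agree with this. The ordinary reading of your results is right, so go ahead.

1. Restreak two positive colonies on chloramphenicol to obtain well-isolated clones.
2. Confirm the purified colonies with your routine PCR. A pair spanning a vector-insert junction will also show that the pectate lyase gene is present. Use the sequenced construct as the positive control, with KO7 and water as negatives.
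3. Grow each clone under selection and freeze glycerol stocks before inducing anything.
4. Start fresh selective cultures, grow them to mid-log phase and add IPTG according to your usual protocol. Keep an uninduced portion for comparison.
5. Sample the supernatants at several times for SDS-PAGE and activity assays. Include an empty-vector culture, because B. subtilis makes pectate lyase of its own.

You do not need to add Bacillus minipreps or genome sequencing before proceeding. If secretion is disappointing, begin with the usual variables, including induction conditions, harvest time and signal peptide. The AmyQ peptide in pHT43 does not suit every protein, and an alternative such as YoaW may do better, although you would have to test it with your enzyme.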